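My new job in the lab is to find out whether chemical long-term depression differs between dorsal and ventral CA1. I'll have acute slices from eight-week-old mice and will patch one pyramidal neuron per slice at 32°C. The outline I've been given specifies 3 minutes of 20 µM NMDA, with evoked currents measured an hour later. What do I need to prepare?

I can't count on washout alone. People doing these recordings find that some neurons never regain their resting potential, and dropping those could leave me comparing each region's toughest cells. I'll prepare 100 µM APV to run for 5 minutes straight after NMDA, late enough to leave depression possible. My artificial cerebrospinal fluid will contain 1.3 mM MgCl₂ and 1 mM sodium ascorbate from start to finish. Since this hasn't been tested against simple washing for cell loss, I'll log failures by region and treatment, and schedule matching APV-only controls for both.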